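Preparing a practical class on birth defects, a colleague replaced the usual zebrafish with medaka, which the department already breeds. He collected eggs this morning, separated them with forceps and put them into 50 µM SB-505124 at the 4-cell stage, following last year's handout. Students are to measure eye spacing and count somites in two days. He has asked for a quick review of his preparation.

Start a replacement batch, because these embryos will probably fall apart. Unlike zebrafish, medaka do not tolerate SB-505124 ahead of the blastula stage, and lowering the dose alone may not save them. Let new eggs become visible blastulae, about 6–8 hours after fertilization at 28 °C, and keep them in 7.5 µM from then on. Students should find absent somites, major nervous system malformations and many cyclopic embryos from late segmentation. The recipe has had little independent testing, so check survival and appearance against solvent-treated siblings before class.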